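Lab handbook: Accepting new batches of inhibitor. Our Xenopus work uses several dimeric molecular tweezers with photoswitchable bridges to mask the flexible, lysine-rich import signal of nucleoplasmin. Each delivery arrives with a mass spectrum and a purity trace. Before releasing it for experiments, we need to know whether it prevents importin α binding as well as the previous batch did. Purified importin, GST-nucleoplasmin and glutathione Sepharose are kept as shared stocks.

A GST pull-down is the customary test, but these compounds can adsorb to the resin, making a good batch appear dead. Use solution anisotropy.

1. Prepare 50 nM Cy5-labelled signal peptide in PBS. Omitting beads removes the resin artefact.
2. Preincubate with solvent, old batch or new batch, using one soluble compound concentration near 20 µM. Compound goes first because it may not dislodge bound importin. Match illumination and timing so that samples are comparable.
3. Titrate importin containing the same peptide and compound concentrations, to avoid diluting either.
4. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), which allows for depletion. S is F + x + KD, F and x are total peptide and importin, and r0 and rmax are the unbound and saturated readings.
5. Compare each batch's fold increase in apparent KD over solvent. Reach saturation where possible, since unfinished curves constrain KD poorly.
6. Check intensity, free dye and aggregation, because artefacts can mimic inhibition.

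Sensitivity to small batch differences is unproven, so establish your repeatability with the old batch first.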